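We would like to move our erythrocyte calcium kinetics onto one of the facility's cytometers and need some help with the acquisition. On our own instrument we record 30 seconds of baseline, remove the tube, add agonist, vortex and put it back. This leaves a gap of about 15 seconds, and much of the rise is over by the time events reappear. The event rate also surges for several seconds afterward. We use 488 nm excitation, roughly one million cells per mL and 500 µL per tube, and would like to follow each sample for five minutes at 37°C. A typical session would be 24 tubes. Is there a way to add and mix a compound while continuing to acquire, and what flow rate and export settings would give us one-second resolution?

Yes. An unpressurized cytometer with a peristaltic pump, such as an Accuri C6, lets you pipette into the open tube without a gap or repressurization surge. Pressurized instruments need an injection port.

1. Run at 30 to 35 µL/min, giving about 500 events per second and using under 200 µL in five minutes.
2. Hold the prewarmed tube in a 37°C jacket and remove event limits.
3. At 30 seconds, add 50 µL of warm 11× agonist with a gel-loading tip and mix without bubbles. Rehearse with vehicle, since shear can raise calcium.
4. Export FCS files with Time, scatter and green fluorescence, check the time units, and calculate medians in one-second bins.

Book a short pilot, then about three and a half hours per session, including rinses.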